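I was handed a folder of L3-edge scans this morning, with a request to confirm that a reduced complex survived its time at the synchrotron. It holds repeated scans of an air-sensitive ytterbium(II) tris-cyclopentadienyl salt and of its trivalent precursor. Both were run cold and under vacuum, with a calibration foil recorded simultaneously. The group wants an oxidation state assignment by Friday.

How far the white line, the main absorption peak, moves on reduction depends on which orbital takes the electron. A 4f electron lowers it by 7–8 eV, whereas a diffuse 5d electron usually lowers it by 1 eV or less. With a 4fⁿ5d¹ ion, such as holmium(II) in these ligands, position would be weak evidence. I would then take second derivatives and look for loss of the precursor's minimum 2–3 eV below the peak.

These scans are of ytterbium, though. Its added electron completes the 4f shell and leaves 5d empty, so the two oxidation states are well separated and the ordinary peak comparison is right. Yb(II) also keeps the rising-edge shoulder, so seeing one would be no cause for alarm.

I will align the foils, normalize the spectra and overlay them. Then I will look for a trivalent peak 7–8 eV above the divalent white line, at the precursor's position. If the lower peak dominates and the upper one does not grow between scans, I will report that the salt stayed predominantly divalent.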